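A hasty reader, seeing that gadolinium removes little current from a resting neuron in low calcium and magnesium, would conclude that its sodium leak is small. But gadolinium probably also blocks an opposing current. The two losses partly cancel, and the leak is underestimated.

In blood vessels the error runs the other way. Capsaicin is used to silence sensory nerves, but the peptide it releases also suppresses nitric oxide, a dilator made by the vessel lining. The nerves get credit for both. In each case, a subtraction assigns two changes to one target.

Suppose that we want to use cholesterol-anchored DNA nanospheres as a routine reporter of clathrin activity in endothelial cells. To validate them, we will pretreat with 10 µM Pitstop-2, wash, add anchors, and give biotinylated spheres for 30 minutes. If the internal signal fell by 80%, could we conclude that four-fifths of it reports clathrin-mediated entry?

Here too, a pathway's share is defined as whatever one blocker removes. If the blocker weakens another process that feeds the measurement, that share is inflated. Pitstop-2 corresponds to capsaicin, entry to the nerves, and surface attachment to nitric oxide. Since attachment promotes uptake, we could adopt a reporter that partly tracks how well cells hold particles.

In these cells, endocytosis inhibitor pretreatment does lower binding as well as uptake, even with synthetic anchors. The reason is unknown. Expect both signals to fall, and measure both. Fix the cells, saturate external spheres with one streptavidin colour, permeabilise, and stain with another. Divide each background-subtracted signal per cell by its vehicle value. Similar ratios mean that lost attachment could explain the result, while a much lower internal ratio suggests impaired entry. Before accepting the reporter, titrate spheres on vehicle-treated cells, and check that inhibited cells take up less than controls with equal surface binding.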